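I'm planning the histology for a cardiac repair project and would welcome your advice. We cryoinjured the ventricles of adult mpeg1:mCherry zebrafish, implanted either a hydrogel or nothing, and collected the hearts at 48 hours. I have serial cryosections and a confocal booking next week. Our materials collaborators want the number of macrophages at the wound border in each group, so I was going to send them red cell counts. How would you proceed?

Stain for L-plastin with DAPI, and count every intact nucleus surrounded by L-plastin in matched border regions, including cells without mCherry. In freshly lesioned retina, this reporter misses many apparent macrophages even though it performs well in controls. That may not transfer to heart, so measure 1 − (double-positive / L-plastin-positive cells) in both groups. Because L-plastin also labels neutrophils, examine adjacent sections with Mpx and H&E. Report approximate macrophage numbers if vacuolated, debris-filled cells dominate and neutrophils are rare. Otherwise, subtract the neutrophils or send your collaborators total leukocyte counts.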